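The β-galactosidase stain is meant to identify senescent cells, which have stopped dividing. After a day of the lysosome inhibitor bafilomycin, staining can be almost absent a week later, although the cells otherwise still look senescent. The inhibitor probably disables the lysosomal enzyme that produces the colour.

Calcein staining is meant to report drug export, with brighter cells pumping less. Yet intestinal organoids from microbially colonized animals can be brighter despite higher pump expression in the tissue, possibly because colonization also induces the enzymes that make the dye fluorescent.

In both cases, the treatment seems to change the making of the signal, independently of the process under study.

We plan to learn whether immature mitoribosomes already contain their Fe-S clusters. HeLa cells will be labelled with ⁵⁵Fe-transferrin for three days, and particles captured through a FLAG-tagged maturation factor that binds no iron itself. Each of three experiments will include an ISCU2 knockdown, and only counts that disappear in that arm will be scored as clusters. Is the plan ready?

This control also disturbs the machinery that supplies the signal, so the reading can move for a second reason.

| Case | Treatment | Target | Other step affected |
|---|---|---|---|
| Stain | Bafilomycin | Senescence | Probably colour production |
| Organoids | Colonization | Export | Possibly dye activation |
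| Pull-down | ISCU2 loss | Clusters | Iron uptake |

The direction must be learned from iron biology. Depleted cells import extra iron, which accumulates in mitochondria and probably reaches the resin as aggregates. Loaded particles could therefore be scored as empty.

Revise the control, because ISCU2 depletion may raise counts even when clusters are real. Findings vary between laboratories, so pilot lysate iron and control-resin counts before trusting it. Here you can keep the readout and change the perturbation: deplete the subunits that ligate each cluster. Require similar lysate ⁵⁵Fe per milligram, blot for bait and partners to reveal disrupted assembly, and look for counts falling toward an unrelated mitochondrial bait with the same tag.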